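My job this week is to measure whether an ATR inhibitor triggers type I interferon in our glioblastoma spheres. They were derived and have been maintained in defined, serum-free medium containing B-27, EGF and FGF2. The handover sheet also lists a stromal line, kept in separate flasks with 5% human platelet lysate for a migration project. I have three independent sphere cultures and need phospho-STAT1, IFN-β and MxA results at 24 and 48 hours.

I first want to know whether my vehicle wells are a fair reference. They might not be if the tumour cells had been grown in platelet lysate, because it can activate interferon signalling and make a real drug response look small. That would call for moving them into fetal bovine serum and comparing baselines. Here, though, the lysate goes only to the stromal line. My spheres have never encountered it, so I will keep their medium and use the ordinary design.

I will seed equal cell numbers from each culture and give them inhibitor or the same final concentration of DMSO. Added interferon will be my positive control for phospho-STAT1 and MxA, and transfected poly(I:C) will show whether the cells can induce IFN-β.

At each harvest I will blot phospho-STAT1 beside total STAT1 and a loading control. For the transcripts, I will normalise to a stable reference gene and calculate 2^(−ΔΔCt) against DMSO from the same culture and timepoint. A reproducible increase over those wells will count as induction by the inhibitor.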